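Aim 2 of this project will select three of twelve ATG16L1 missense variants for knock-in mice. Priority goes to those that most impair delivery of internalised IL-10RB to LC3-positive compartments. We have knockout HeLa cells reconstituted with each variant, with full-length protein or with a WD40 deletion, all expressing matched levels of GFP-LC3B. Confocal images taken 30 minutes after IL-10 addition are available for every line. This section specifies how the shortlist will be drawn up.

Ranking the existing images by overlap is the natural first step, but it would mostly rank noise. IL-10RB probably meets LC3 only briefly, so IL-10 alone leaves even full-length cells near background.

We will therefore collect new images under bafilomycin A1, which slows trafficking and degradation so that overlap can accumulate. Although the drug blocks V-ATPase-driven LC3 lipidation, another WD40-dependent process, it reveals the WD40 dependence of this readout.

Cells will receive 100 nM for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug still present. These are starting values, and we will adopt the shortest exposure that clearly separates full-length from deletion cells. A drug-only sample and a shifted-channel measurement will gauge background.

For each cell, we will calculate the fraction of receptor vesicles carrying LC3 and report total vesicles separately. Variants will be scored as (variant − deletion)/(full-length − deletion), with the lowest three shortlisted. Sensitivity to mild defects is unproven, so ranks must hold in independent repeats. If the controls do not separate, no mice will be commissioned from this assay.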